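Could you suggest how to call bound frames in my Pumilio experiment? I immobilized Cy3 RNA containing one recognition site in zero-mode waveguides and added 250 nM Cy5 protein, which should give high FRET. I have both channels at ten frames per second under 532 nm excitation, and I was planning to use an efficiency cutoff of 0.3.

That cutoff can count surface-stuck Pumilio as binding, because it brightens the acceptor even under 532 nm excitation. Only protein on the RNA also dims the donor, so make that dimming a requirement.

Using corrected acceptor and donor intensities, with donor blinks and bleaching removed, calculate **A × (D − D0)²** for each frame. D0 is the median of that RNA's unbound donor plateau. Sticking scores near zero, whereas binding scores high. Place one threshold in the gap, separately for every trace, and check that the frames above it coincide with donor dips.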